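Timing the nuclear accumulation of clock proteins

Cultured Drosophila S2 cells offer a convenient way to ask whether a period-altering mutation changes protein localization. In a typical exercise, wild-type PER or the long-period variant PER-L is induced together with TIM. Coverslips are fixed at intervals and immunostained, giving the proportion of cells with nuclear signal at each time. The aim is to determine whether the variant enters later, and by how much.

Measure wild-type entry with and without added full-length importin α1 before comparing alleles. This adaptor binds TIM, which carries PER, and some sublines appear to contain too little. Inducing PER and TIM alone may then yield slow, partial entry that obscures allelic differences. Because overexpression does not seem to change period in flies, such a lag need not be circadian.

1. Immunoblot the subline for importin α1, and run the wild-type pilot with importin or empty vector. An earlier onset or higher plateau indicates limiting capacity. Evidence for variation among sublines is sparse, so rely on this local test.
2. Where capacity is limiting or unknown, combine inducible PER and TIM with a fixed quantity of constitutive importin α1 plasmid. Retain parallel wells without it, as a surplus may disguise a small defect. Avoid constructs missing the importin-β-binding domain, which grip TIM more strongly but transport it poorly.
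3. Prepare controls with added importin. PER without TIM should be cytoplasmic, and TIM without PER should be uniform in at most about half the cells. Disabling TIM's nuclear localization signal should exclude both partners.
4. After roughly two days, induce at 37°C for 30 minutes. Fix at 0, 1, 2, 3, 4, 6 and 8 hours to capture early entry.
5. Score a minimum of 100 cells per condition blind, recording nuclear, uniform and cytoplasmic patterns separately. Compare onset and plateau in a single subline.
6. Where entry is efficient unaided, supplementation is optional. Verify dependence by depleting importin α1, which should strand PER and TIM in the cytoplasm while leaving CLOCK nuclear.

A lag shortened by importin is partly attributable to import capacity, and an untested one should be reported as possibly so. True timing steps may coexist with it, since phosphorylation regulates entry and even efficient cells can lag for several hours. Conclusions about the clock require confirmation in pacemaker neurons.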